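A nearly empty lane on a p53 blot can be misleading, I learn from today's reading. Cells raised in high glucose show hardly any disulfide-linked p53 after peroxide, probably because they undo the bonds so quickly. Treating them in plain buffer changes nothing, and they need low glucose beforehand as well. What I take from this is that cells bring their upbringing into an assay.

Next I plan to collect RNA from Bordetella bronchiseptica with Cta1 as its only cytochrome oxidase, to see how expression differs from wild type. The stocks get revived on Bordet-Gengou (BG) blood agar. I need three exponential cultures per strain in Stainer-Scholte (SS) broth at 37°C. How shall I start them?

My cells will also be reared on one diet and used on another, so the first could still matter in the flask. BG is my high-glucose medium, and a clear broth would be my empty lane, costing me the RNA and falsely suggesting that Cta1 can't sustain growth.

I can't borrow the glucose explanation, as the cause here is unknown. But this mutant does fail going directly from BG to SS broth, and grows almost normally with SS agar in between.

So I'll give it 72 hours on BG, restreak once on supplemented SS agar, and pick single colonies into broth when ready, perhaps two or three days later. Wild type gets both plates too, so that my expression comparison has matched histories.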